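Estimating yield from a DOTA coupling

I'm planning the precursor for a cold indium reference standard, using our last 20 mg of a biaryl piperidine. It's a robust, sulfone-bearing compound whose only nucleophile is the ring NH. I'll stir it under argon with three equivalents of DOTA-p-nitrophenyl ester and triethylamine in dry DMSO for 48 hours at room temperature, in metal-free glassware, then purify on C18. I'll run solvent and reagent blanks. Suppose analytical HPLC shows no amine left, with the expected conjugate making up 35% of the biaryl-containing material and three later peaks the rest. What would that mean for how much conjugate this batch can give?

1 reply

Taken at face value, 35% means that 7 mg of your amine has become product and the other 13 mg is lost. Whether that is true depends on what the later peaks are. Degradation is unlikely for a robust sulfone at room temperature, and the starting material has no second site to acylate. Nitrophenol and reagent-derived peaks are covered by your blanks. Metal complexes can split a DOTA peak, but clean glassware makes it hard to account for two thirds of the batch that way.

The reagent deserves a closer look, because it brings three free carboxylic acids along with its active ester. Triethylamine turns these into nucleophilic carboxylates, and your conjugate inherits all three. Once the amine is consumed, about two equivalents of active ester remain for the rest of the 48 hours, with no water to quench them. They can activate the conjugate's arms through mixed anhydrides, which released nitrophenolate can convert into nitrophenyl esters. These would be greasier, elute later and be absent from the blanks. Crucially, they would already contain your desired amide, and hydrolysis would return them to product.

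The less happy possibility is that activation scrambles while amine is still present, or that the reagent contains multiply activated DOTA. That gives bis- or tris-amides, which also elute late and cannot be rescued by mild hydrolysis. Direct aminolysis should be fast and the reagent is in excess, so I lean towards the recoverable derivatives, although retention times cannot settle it.

I would read 35% as the amount available immediately, before purification losses, with better than even odds of getting substantially more. Before committing the batch to C18, treat a tiny aliquot with dilute aqueous sodium hydroxide at room temperature, neutralise it and rerun the HPLC. Your tertiary amide should survive easily. If the late peaks collapse into the conjugate, hydrolyse everything and then purify, since most of your 20 mg could end up as product.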